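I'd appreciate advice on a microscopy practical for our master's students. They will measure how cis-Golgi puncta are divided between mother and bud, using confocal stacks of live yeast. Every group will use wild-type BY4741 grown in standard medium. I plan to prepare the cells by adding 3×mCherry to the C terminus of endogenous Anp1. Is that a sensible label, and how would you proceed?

Yes, Anp1 is a sensible label for this class. The occasion for caution is a trafficking mutant, where a familiar marker can let you down even when growth looks normal. In cells lacking Ecm9, Anp1 is hard to tag with this cassette and is reduced in purified Golgi, although the evidence for both is limited. A comparison with such a mutant would call for parallel tagging controls and a second marker from outside the glycosyltransferases.

Your students will use only wild-type BY4741, in which Anp1 accepts this tag and serves as a standard cis-Golgi marker. Mother and bud belong to the same strain, so no mutation is acting on one side of the comparison.

Transform the cassette, confirm integration by PCR, and look at a culture to set the exposure. On the day, have the students image growing cells through their full depth, outline mother and bud, and apply one counting rule to both. Go ahead with Anp1-3×mCherry as your only marker.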